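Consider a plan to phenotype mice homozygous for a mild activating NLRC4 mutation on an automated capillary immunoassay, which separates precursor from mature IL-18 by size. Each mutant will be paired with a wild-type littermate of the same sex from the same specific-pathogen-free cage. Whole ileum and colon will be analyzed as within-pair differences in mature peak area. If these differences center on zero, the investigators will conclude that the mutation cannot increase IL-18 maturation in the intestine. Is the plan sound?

The design supports only a conclusion about that housing. Wild-type intestinal IL-18 depends on the microbiota, and pairing equalizes this background without removing it. Mild mutants can match their littermates when colonized, yet show excess mature IL-18 when germ-free, where the wild-type level nearly disappears. Microbial induction may cover the mutant's contribution, or colonization may bring both genotypes to one regulated level. Sharper peaks would change neither circumstance.

Add serum IL-18 and a colonic epithelial sample, which may show only precursor. A difference confined to serum or precursor makes the line a candidate for germ-free comparison.

If the maturation claim is essential, have a gnotobiotic facility transfer heterozygous embryos into germ-free foster mothers and intercross the offspring in positive-pressure isolators. Allow months. Compare age- and sex-matched homozygous and wild-type littermates under both housings, normalizing mature IL-18 to tissue weight and checking cleavage in individual mice. An allele that needs microbial priming could lose its phenotype.

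Report each housing separately. Without germ-free groups, describe a flat result as no detectable effect under specific-pathogen-free housing.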